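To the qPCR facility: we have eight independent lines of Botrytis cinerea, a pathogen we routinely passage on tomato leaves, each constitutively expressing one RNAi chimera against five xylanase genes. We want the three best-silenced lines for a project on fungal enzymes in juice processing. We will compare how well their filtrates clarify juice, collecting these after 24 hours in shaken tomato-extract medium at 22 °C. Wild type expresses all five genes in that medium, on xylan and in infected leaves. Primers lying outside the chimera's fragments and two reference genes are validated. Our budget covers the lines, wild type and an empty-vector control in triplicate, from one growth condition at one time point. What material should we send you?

You have eight lines, wild type and an empty-vector control, so triplicates make thirty samples. With only one condition available, the choice depends on what the ranking must predict, which here is the enzyme content of filtrates collected after 24 hours in tomato-extract medium.

Infected leaves might seem natural, since you passage the fungus there. But lines on leaves can differ in lesion development and fungal biomass, and plant RNA dilutes the sample. Those differences would mix with silencing, and your juice experiment never involves a leaf.

Xylan is tempting because it may induce the genes more strongly. That would matter if the transcripts were absent from your production medium, but wild type expresses all five there. Moreover, the fraction silenced can depend on target abundance, so the best lines on xylan need not be the best in your flasks.

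Could the hairpin be inactive in tomato extract? Its expression is constitutive, so there is no particular reason to think so. Could we accidentally measure the chimera itself? Your primers lie outside its fragments, which removes that concern. The reference genes are validated, and the empty vector accounts for general effects of transformation.

One limitation is that filtrate contains enzyme accumulated over the whole day, whereas RNA gives a snapshot. With continuous silencing, that snapshot should still rank the lines reasonably. A slower-growing line could also be at a different stage at harvest, so inocula should be comparable.

Send us mycelium harvested at 24 hours from shaken tomato-extract cultures at 22 °C, with three independent flasks per strain, grown just as you will grow them for filtrates. Start every flask with the same spore count, and freeze the mycelium in liquid nitrogen immediately after filtering, keeping it frozen in transit. We will rank the lines by knockdown across all five genes. I am confident this is the right material, although closely matched lines may be hard to separate.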